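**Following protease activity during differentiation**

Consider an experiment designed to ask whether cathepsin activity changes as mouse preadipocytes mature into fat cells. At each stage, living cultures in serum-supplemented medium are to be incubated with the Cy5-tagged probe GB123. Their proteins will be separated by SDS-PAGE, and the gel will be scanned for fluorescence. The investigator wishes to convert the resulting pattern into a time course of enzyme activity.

Each band must earn its place in that time course, because fluorescence can survive electrophoresis without any warhead reaction. In human glioblastoma cells cultured with serum, GB123 strongly labels a species of roughly 66 kDa that appears to be serum albumin. Its unreactive amide counterpart, GB125, does the same. Whether preadipocytes show this pattern should be checked by labeling parallel cultures with the two compounds at each stage and running them in adjacent lanes.

Why would an unreactive probe label a protein? The likely explanation is nonspecific association with albumin from the medium, although leftover reactive dye in the stocks is also possible. Why the label withstands SDS is unknown. The scoring decision does not depend on the mechanism, since under either explanation the band forms without the warhead and cannot be credited to protease activity.

The investigator should therefore omit every band that is strong in both lanes. The time course is then built from the individual cathepsin bands, recognized by their much lower mass and their disappearance after pretreatment with a cathepsin inhibitor.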